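One amino acid change can give a resurrected ancestral enzyme its descendant's activity, yet never have occurred at that point in history. Sparse sampling can fuse later, independent changes into an early one, and rebuilding the ancestor from the same sequences repeats the error.

Maps of where proteins bind DNA can also repeat themselves. Two surveys using crosslinking and antibodies tend to omit the same sites near gene starts, possibly obstructed by the machinery there. Confirmation is weak whenever it reuses the vulnerable step.

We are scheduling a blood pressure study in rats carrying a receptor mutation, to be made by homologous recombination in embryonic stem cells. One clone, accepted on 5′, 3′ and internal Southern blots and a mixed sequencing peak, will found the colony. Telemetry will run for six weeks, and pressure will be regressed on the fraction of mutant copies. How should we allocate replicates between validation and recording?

Every validation here reads the same short region, and every rat inherits the same targeting event. Replicating a shared weakness increases confidence without increasing accuracy, so more blots would resemble more reconstructions or more maps. In mice, targeting can create a tandem duplication that exceeds the probed fragments and keeps a normal copy, masked by the other chromosome. That is worth suspecting in rats. The assumed fractions of one half and one would really be one third and one half, distorting the regression.

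Correct bands and a mixed peak cannot establish replacement, so spend the validation effort on dosage. Before expanding the colony, compare the first carriers with wild types by digital PCR. Two copies at 1:1 support replacement, whereas three, at two normal per mutant, do not. Once you have two, put the remaining replicates into telemetry.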